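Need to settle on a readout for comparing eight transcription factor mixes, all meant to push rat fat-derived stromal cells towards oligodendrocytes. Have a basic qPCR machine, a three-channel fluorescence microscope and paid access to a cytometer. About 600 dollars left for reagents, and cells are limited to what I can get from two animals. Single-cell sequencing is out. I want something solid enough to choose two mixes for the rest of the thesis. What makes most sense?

I'd stain for myelin-associated glycoprotein (MAG), score small, branched MAG-positive cells as a percentage of intact nuclei, then confirm the best three or four mixes by qPCR. In rat adipose stromal cells, Sox10 alone induces O4 and proliferation without full conversion, so O4 flatters incomplete mixes. MAG starts out absent and appears unusually early in conversion. Imaging needs few cells and shows morphology, whereas bulk qPCR can't distinguish a few converted cells from weak expression in many.

- Keep the two animals separate, use the same early passage, and freeze spare cells first.
- Run all eight mixes, a control vector and Sox10 alone in triplicate in coated 96-well plates, at 3,000 to 5,000 cells per well. That takes up to 300,000 cells per time point. Match total virus dose and check transduction, so you aren't just ranking delivery.
- Stain at about four and six weeks, since converted cells only start appearing at three to four. Fix in 4% PFA for 10 minutes, permeabilise if the antibody requires it, and add DAPI.
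- Include a no-primary well and, if you can borrow some, primary oligodendrocytes. MAG isn't widely validated for this, especially without Sox10, so check that both controls stay largely negative.
- Count whole wells, as early colonies are sparse, blinded, with one threshold set from the control vector. Record colonies and total nuclei too, since toxicity and selective growth distort percentages.

Budget roughly $400 for anti-MAG and its secondary, and the rest for primers and qPCR reagents, checking local prices first. Freeze lysates from parallel, larger wells at the time of staining, then test the finalists for Mag, connexins 29 and 47, and endogenous Olig2 (untranslated-region primers) against two stable reference genes. Add Mpz and periaxin, because Schwann cells also express MAG. Don't score transgenes, or rely on MBP, MOG, CNPase, O1 or the DM20 form of Plp1, which the starting cells already express.

Choose the two mixes that best beat both controls in both animals and also raise the oligodendrocyte genes. Wells are technical replicates, so trust consistent ranking over p-values, and break ties in favour of fewer factors. If you can borrow O4, stain sister wells without detergent as supporting evidence.

Flow is better only if cultures are too crowded to count, since dissociation loses fragile, branched cells.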